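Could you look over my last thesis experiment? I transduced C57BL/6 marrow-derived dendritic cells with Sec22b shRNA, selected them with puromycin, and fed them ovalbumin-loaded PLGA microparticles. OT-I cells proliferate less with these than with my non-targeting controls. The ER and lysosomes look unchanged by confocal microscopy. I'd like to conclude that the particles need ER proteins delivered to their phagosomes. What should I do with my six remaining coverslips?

Use them to stain both groups for Sec22b, syntaxin 6 and the peptide-trimming enzyme IRAP. The latter two mark storage endosomes, which this knockdown can largely remove while your existing stains stay normal. IRAP loss by itself makes phagosomes mature early and cross-present poorly, so it could mimic your result.

Keep confocal settings constant, avoid saturation, and graph each cell's mean marker intensities against its Sec22b. If both drop as Sec22b drops, hold off crediting ER delivery alone. Only one hairpin supports this effect so far, so confirm any loss by rescue or knockout.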